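Large T protein is used to keep mouse fibroblasts dividing indefinitely, partly by inhibiting the growth brake p53. It does that job, yet severe, prolonged DNA damage still switches on p53's target genes, probably because enough of the restrained protein becomes active.

The inhibitor LDN-193189 also passes one test and fails another. It abolishes SMAD1/5 signalling from the growth factor BMP but only reduces that from TGF-β, possibly because the blocked receptor still assists a neighbour. In each, "off" depends on the challenge.

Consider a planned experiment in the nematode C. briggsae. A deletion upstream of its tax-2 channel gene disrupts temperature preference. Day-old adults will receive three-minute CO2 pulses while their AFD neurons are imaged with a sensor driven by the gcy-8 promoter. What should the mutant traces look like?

A loss established with one stimulus is being carried over to another, where remaining activity might suffice. Temperature preference corresponds to immortalisation or BMP blockade, and CO2 is the new challenge. A substantial response is therefore plausible, and could be misread as TAX-2 independence.

Its shape cannot be deduced. In C. elegans, the promoter allele p694 enhances AFD's late rise, whereas the null ot25 eliminates it, for undetermined reasons. Neither flattens the trace. Test the second species by imaging a true null alongside, scoring any dip, late rise and removal spike individually. Since the C. elegans null weakens gcy-8 expression, allow for longer exposures, with identically imaged wild types.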